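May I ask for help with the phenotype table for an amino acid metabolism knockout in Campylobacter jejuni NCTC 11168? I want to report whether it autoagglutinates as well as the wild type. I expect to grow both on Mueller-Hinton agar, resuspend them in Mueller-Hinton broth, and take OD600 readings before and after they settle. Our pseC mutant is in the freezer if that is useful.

Add 0.002% Tween-20 to your Mueller-Hinton (MH) broth and read at about 24 hours. Under those conditions another metabolic knockout, cjridA, reliably shows its partial flagellar defect by settling less than the wild type. Plain MH and PBS apparently miss it, and the gap seems to close by 48 hours, but neither point has been carefully tested.

Do thaw pseC, which should stay suspended while the wild type settles. For each strain, bring 5 mL to OD600 1.0 in a glass tube and remove the top 1 mL for your first reading. Let the rest stand undisturbed in air at room temperature, read the top 1 mL again, and express the fall as a percentage of the first value.

Your knockout need not behave like cjridA, so split the same cultures among PBS, plain MH and MH with Tween-20, with separate tubes for about 2, 6, 24 and 48 hours. If a plain medium shows a gap, keep it at the clearest time. Confirm a detergent-only gap by complementation. If there is none anywhere, assess the flagella by microscopy and motility on MH agar before completing the table.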